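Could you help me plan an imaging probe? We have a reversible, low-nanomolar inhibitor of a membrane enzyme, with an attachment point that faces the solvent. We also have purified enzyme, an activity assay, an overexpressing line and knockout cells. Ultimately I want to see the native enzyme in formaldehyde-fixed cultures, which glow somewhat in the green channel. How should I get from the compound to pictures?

Most people would first attach a far-red dye to escape that glow and go straight to staining. But a dye can strengthen or weaken an inhibitor substantially even from a solvent-facing position, and a conjugate that labels live cells can fail on fixed ones. Let binding and staining decide before background does.

Make small batches with two or three dyes. Measure each beside the unlabeled parent in the same activity assay, since apparent affinities differ greatly between methods. Then stain your overexpressing line live and fixed under identical conditions, with and without preincubation with excess unlabeled inhibitor.

- If only the live cells show signal that the competitor blocks, try a different dye.
- If neither preparation does, look at the potency result. If it has dropped, try another dye or linker.
- If fluorescence persists despite the competitor, use less probe and image unstained cells.
- If both preparations show blockable signal, keep that conjugate.

From those you keep, pick the one with the best contrast and try it on the native cultures alongside the knockout.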